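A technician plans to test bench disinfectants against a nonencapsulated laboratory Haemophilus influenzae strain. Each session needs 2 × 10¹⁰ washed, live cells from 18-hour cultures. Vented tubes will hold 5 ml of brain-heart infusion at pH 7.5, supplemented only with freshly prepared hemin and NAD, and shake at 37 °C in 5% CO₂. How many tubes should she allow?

Stale growth factors are the usual worry with this organism, but hers are fresh. More relevant is the long stay in unreplaced liquid, where released substances gather until they influence the outcome. Protein that leaks off a nickel biosensor in a tube, for example, shows almost no net loss in a tiny drop, probably because it builds up nearby and rebinds.

What gathers in her tubes is acid, and its effect is probably harmful. At roughly 7 × 10⁸ live cells per ml, she would need six tubes, and might take that yield for the organism's limit.

However, H. influenzae grows well from pH 9.0 and leaves about four times as many live cells at 18 hours, so two tubes should suffice. Before fixing the number, she should compare starts of 7.5, 8.5 and 9.0 on three days, adjusting with NaOH after autoclaving, filtering, and supplementing last. After checking that growth pH doesn't alter disinfectant sensitivity, she should take the condition with the best plate count and divide her requirement by its yield per tube.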